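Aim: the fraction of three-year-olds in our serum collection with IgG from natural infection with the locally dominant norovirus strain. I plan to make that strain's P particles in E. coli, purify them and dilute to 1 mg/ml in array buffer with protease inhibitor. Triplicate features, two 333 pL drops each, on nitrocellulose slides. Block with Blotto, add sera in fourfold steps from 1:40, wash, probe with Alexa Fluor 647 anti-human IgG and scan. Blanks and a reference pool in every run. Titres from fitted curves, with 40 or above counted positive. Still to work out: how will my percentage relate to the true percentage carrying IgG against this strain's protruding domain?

My scanner responds to human IgG retained on a spot, so I need to ask what could add to that or hide it. Adsorption might distort some P particles and conceal epitopes. However, nitrocellulose generally retains much of a protein's antigenic structure, each spot receives a generous 0.67 ng or so, and infection raises antibodies to many epitopes. Nearly all would have to be lost to erase a typical response, which is unlikely and should show in the reference pool.

What would a child without these antibodies give? IgG against residual E. coli material could bind, but in a well-purified preparation that should give a weak signal, well short of a convincing titration curve. A mock-purified spot would confirm this. Maternal IgG is long gone by three, so I expect such a child to read negative.

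Antibodies raised by related noroviruses could also bind. They still count as IgG against this protruding domain, although they leave the infecting strain uncertain.

I therefore expect my percentage to approximate the true percentage carrying IgG against this domain, missing mainly weak responses below 40. I would report it as seroprevalence to that antigen, since it does not prove infection with that exact strain.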